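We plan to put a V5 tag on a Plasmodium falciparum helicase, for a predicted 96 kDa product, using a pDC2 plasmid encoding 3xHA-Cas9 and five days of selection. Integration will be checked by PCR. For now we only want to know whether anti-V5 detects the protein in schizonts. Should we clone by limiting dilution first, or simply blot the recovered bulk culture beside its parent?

Best answer: You'll be recognising a protein by size in cells that may still contain the editing machinery. Any leftover that shares both its mobility and its means of detection would be mistaken for it.

Your size is just where that can happen on anti-HA blots. Cas9 carrying 3xHA can stay expressed after selection ends, showing at about 168 kDa and, presumably through breakdown, at about 95 kDa. Both look specific beside the parent. With an HA-tagged helicase, a verified Cas9-free clone could be worth the wait.

You're probing for V5, though, which neither Cas9 nor any piece of it carries. Cloning would cost weeks without making the band's identity any clearer. Blot the bulk culture beside equally loaded parental schizonts, and take a band of the predicted size, found only in the edited culture, as your helicase.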